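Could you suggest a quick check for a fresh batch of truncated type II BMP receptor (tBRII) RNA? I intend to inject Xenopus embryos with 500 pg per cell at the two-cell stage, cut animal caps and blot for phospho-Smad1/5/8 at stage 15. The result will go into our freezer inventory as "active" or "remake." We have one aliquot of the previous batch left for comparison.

Run the phospho-Smad1/5/8 blot just as you propose. Divide one clutch into three groups, giving them tracer alone, tracer with the old RNA, or tracer with the new RNA. Cut the caps together, harvest them when siblings reach stage 15, and lyse equal numbers with phosphatase inhibitors. Normalize the phosphorylated band to total Smad1. An active batch should remove roughly half the signal at this dose, so a remaining band is no reason to discard it.

You would need more if you meant to attribute a cell fate or a transcript change to BMP inhibition alone. tBRII also suppresses Activin/Nodal signaling in caps, and because results vary among labs, that claim would call for your own phospho-Smad2 blot. Your inventory entry, however, records only whether the RNA works. A drop in phospho-Smad1/5/8 answers that regardless of what Smad2 does.

If neither batch lowers the band, troubleshoot the injections and the blot. If only the old batch does, remake the RNA. If the new batch matches a working old one, mark it active.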